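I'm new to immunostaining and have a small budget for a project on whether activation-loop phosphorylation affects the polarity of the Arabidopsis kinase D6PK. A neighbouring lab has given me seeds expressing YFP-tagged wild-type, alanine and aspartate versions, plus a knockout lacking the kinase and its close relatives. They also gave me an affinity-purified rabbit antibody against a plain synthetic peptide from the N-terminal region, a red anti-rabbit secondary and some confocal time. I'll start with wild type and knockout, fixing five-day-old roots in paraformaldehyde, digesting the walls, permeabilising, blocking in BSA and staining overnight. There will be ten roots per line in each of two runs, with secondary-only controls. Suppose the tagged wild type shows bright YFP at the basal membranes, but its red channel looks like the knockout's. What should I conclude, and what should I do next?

If that YFP is visible in the fixed, stained roots, the kinase is present and has survived at the membrane. The red result would then mean that your staining failed to detect it, and would say nothing against its polarity. Low expression or loss during fixation fits poorly with bright YFP, and if both lines are equally red, that signal is probably background.

Several failures would look alike, though. The antibodies may not have penetrated, the secondary may be poor, or the primary may not recognise fixed protein. Your knockout and secondary-only controls reveal unwanted staining, but cannot show that the procedure works. There is also a possibility that matters especially for your question. The antibody was raised against an unmodified peptide, so phosphorylation within that N-terminal stretch could hide the protein from it. I don't know whether your peptide contains such a site, and a neighbouring tag or binding partner could also obstruct it. Although the stretch lies outside the activation loop, changing kinase activity could change its phosphorylation. Your mutants might then stain differently despite sitting in exactly the same place, and you could mistake antibody recognition for altered polarity.

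Separating these causes would take further reagents and confocal time, and even a rescued signal would need validating for each variant. Fortunately, all three already carry a label that does not depend on that epitope.

I would record the antibody as unvalidated under these conditions, set it aside and spend your confocal time on YFP in live five-day-old roots. Image the wild-type, alanine and aspartate lines in the same sessions, keeping your ten roots and two runs. Mount them gently and image promptly, since D6PK leaves the membrane readily. Compare basal-to-lateral membrane intensity in the same cell type, treating each root as one replicate, and describe any differences as effects of the substitutions, which only approximate phosphorylation states.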